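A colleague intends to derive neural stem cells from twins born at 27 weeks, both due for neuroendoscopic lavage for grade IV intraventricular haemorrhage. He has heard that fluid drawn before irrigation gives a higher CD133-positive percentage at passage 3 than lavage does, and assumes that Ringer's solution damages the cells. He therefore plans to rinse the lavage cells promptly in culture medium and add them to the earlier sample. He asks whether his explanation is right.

He has heard correctly about the effect. At passage 3 he can expect approximately two thirds of cells to be CD133-positive if they come from the pre-irrigation cerebrospinal fluid, and approximately a quarter if they come from lavage.

The reason is unknown, however, and exposure to Ringer's solution is only one candidate. The cells probably come from the ruptured ventral germinal zone, and they may collect in the stagnant fluid so that the first aspiration carries them away. Lavage cultures might also do worse because they start out more sparsely seeded. A prompt rinse would not replace cells that had already left, so he cannot count on it to close the gap. Adding the rinsed cells to his better sample would probably make it less pure.

The right course is the same under all three explanations. Before each twin's operation, he should arrange for the first bloody fluid to be taken into its own labelled 50 mL syringe ahead of any irrigation. He should drop the pooling step and grow each twin's main culture from that syringe alone.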